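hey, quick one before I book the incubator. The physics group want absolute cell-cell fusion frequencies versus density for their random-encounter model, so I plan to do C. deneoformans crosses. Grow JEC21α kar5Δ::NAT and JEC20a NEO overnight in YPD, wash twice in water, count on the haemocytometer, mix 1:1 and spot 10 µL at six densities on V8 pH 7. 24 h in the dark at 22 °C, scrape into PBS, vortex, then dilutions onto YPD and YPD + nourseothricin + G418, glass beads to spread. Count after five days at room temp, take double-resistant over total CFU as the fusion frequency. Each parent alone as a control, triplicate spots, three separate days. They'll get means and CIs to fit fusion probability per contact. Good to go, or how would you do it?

A double-resistant colony needs two cells to fuse, and then needs the product to survive scraping, keep both markers and grow under selection. Your physicists want only the first step. Spontaneous resistance should be rare and is covered by the single-parent controls. Unfused clumps are also unlikely to grow, because both resistance enzymes act inside the cell and each partner remains sensitive to one drug.

The kar5 deletion needs more thought. Kar5 is associated with nuclear fusion, which comes after cell fusion, so a defect could remove colonies without removing any fusion events. That need not be fatal here: Cryptococcus can grow as a dikaryon at room temperature, and the other parent supplies a working KAR5. However, you cannot assume that those products plate as efficiently as yeast cells. Dikaryons can segregate their nuclei, and filaments may stay anchored in the V8 or break during harvesting. Few colonies could therefore mean either rare fusion or frequent fusion with poor recovery, and the parental controls cannot distinguish these.

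The denominator also moves. Unfused cells can divide during the 24 hours, probably more often in sparse spots, while fusion products multiply at a different rate. Double-resistant over total CFU could then vary with density even if fusion probability per contact were constant. Your confidence intervals would capture none of this bias, and the model would absorb it into the fitted probability.

I would make two changes before booking the full series. First, use a NAT-marked JEC21 with intact KAR5, removing an avoidable uncertainty about recovery. Second, measure fusion directly by time-lapse imaging of differently fluorescent parents on V8, scoring cytoplasmic mixing against observed cell numbers and contacts at low, middle and high densities, with matched spots plated to calibrate the colony counts. I am confident that the uncalibrated ratio risks misleading an absolute fit, though unsure how much kar5 contributes. Until then, call it the frequency of recoverable fusion products.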